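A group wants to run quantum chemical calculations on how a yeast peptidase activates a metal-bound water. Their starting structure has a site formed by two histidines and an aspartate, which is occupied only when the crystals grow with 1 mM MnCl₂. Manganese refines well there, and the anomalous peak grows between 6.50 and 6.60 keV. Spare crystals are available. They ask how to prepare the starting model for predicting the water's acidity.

**1. Which input must be settled first?**

The metal must be identified, because the water's acidity depends on it. Stray zinc generally binds these ligands more tightly and can dominate even a site that requires MnCl₂. A half-zinc site would still give a roughly threefold manganese jump, and refinement can hide the mixture.

**2. How should they settle it?**

They should record emission spectra at 12 keV from crystals grown with and without the salt. After scanning the edges, they should collect low-dose data from one crystal at 6.50, 6.60, 9.60 and 9.70 keV, also bracketing any other detected metal's edge. Anomalous maps with common phases and resolution give A = f″(S) × site peak / mean sulfur peak, where f″(S) is 0.8 for the lower pair and 0.4 for the upper. The rise in A across each pair, divided by 3.4, roughly gives the manganese and zinc occupancies, respectively.

**3. What should they calculate if both edges show jumps?**

They should optimize separate manganese and zinc models, since the crystal coordinates average the two. Neither occupancy establishes which metal works in living yeast.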